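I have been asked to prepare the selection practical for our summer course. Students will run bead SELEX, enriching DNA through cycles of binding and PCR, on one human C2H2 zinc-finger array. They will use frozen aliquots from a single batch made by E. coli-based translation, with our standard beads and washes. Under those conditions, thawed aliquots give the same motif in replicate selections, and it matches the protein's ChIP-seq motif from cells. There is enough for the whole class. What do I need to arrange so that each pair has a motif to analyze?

My first thought is about where the protein comes from. Human C2H2 arrays made by E. coli-based translation yield a motif in under a fifth of bead SELEX attempts, while wheat germ extract gets to roughly half. If I were choosing an untested array for the class, I would make it in wheat germ.

But those odds concern whether a preparation will give a motif at all, and I already know that for this batch. It works after thawing, the replicates agree, and ChIP-seq supports the answer independently. Whatever makes other preparations fail, it isn't stopping this one on our beads with our washes.

Would another source teach the students a different motif? When different sources work for these arrays, their sequence preferences agree closely. Remaking the protein would only swap a proven reagent for an untried one.

That leaves the ordinary preparations. I'll set aside aliquots for every pair and every round, make up the usual buffers, and book the sequencing. We will run the practical with the existing batch.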